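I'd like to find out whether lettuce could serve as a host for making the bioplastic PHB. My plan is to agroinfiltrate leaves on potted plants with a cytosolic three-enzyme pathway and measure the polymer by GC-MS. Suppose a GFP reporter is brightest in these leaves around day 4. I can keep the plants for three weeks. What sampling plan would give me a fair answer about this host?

Most people would harvest everything when GFP is brightest, but that risks dismissing a usable host. In agroinfiltrated Nicotiana benthamiana, a cytosolic PHB pathway can show no polymer on days 3–5, yet give quantifiable amounts on day 13 after a repeat infiltration on day 5. The evidence for the early blank is thin, and lettuce may behave differently, so divide your leaves into three groups.

1. Harvest the first on day 5.
2. Give the second another dose of the identical Agrobacterium mixture on day 5, in the same leaves, and harvest on day 13.
3. Leave the third untouched until day 13.

Give each group matching pathway-free controls, and collect any leaves that start dying. Either the extra time or the extra dose could be what helps, so omit the dose in future only if both late groups yield similarly. If nothing registers anywhere, spike lettuce tissue with PHB to check your assay.

If day 5 already gives measurable polymer, use that harvest. If it doesn't, make no judgment about lettuce until the late groups are measured.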